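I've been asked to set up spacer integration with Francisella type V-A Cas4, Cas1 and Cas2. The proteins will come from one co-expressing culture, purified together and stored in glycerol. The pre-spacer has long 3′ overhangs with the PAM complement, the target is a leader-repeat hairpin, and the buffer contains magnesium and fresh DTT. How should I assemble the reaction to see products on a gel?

Cas4 going inactive for want of reductant is the obvious fear, but the fresh DTT covers that.

I also notice that a processing enzyme will share its tube with the protein that acts after it, and such a partner can block the processing. When these proteins are purified individually and then pooled, Cas1 shuts off Cas4, and untrimmed pre-spacers give no detectable integration.

That failure belongs to separate preparations, though. Mine are made and purified together, a form known to integrate untrimmed DNA. I'll add the complex in one step to about 10 nM labelled pre-spacer and 150 nM hairpin, incubate at 30 °C, stop with EDTA and proteinase K, and run a denaturing gel.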